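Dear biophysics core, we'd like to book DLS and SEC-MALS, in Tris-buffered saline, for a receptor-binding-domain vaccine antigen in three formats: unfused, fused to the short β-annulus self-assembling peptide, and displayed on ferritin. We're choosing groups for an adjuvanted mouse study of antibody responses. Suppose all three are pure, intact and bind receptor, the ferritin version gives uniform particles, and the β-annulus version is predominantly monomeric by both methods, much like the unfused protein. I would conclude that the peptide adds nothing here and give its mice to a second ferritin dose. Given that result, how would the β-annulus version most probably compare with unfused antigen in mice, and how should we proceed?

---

Your conclusion depends on whether a monomer in our instruments remains a monomer in the mouse. Purity, integrity and receptor binding would make a clipped peptide or misfolded antigen unlikely, and the ferritin particles would show that we can detect stable assemblies. SEC dilutes the sample and can pull weak oligomers apart, but DLS involves no separation and is very sensitive to large species. If both agree, I would believe that the fusion is mostly monomeric in Tris-buffered saline at that concentration.

However, you will be injecting it with adjuvant. The β-annulus peptide comes from a plant virus capsid, and its assembly depends on concentration and surroundings, whereas ferritin forms a stable cage that survives dilution. Adsorption to an adjuvant, or crowding at an interface or injection site, could raise the local concentration enough for weak peptide contacts to matter. Even small clusters or a minor assembled fraction could improve uptake and B cell receptor crosslinking. Neither measurement in plain buffer tests that.

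Could the peptide make things worse? Retained receptor binding argues against masking of the main neutralizing surface, and such a short sequence should divert little antibody toward itself. A strong adjuvant might compress the differences between groups, but that would be a reason for a smaller advantage. Meanwhile, a second ferritin dose would only refine a format you are already testing.

My expectation is therefore that the β-annulus version would give higher antibody responses than unfused antigen despite looking monomeric, though it may not match ferritin. I hold that with only moderate confidence, since clustering after formulation is an inference. Book both measurements, but keep the β-annulus mice, comparing all three formats at equal molar doses of the receptor-binding domain in the same adjuvant.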